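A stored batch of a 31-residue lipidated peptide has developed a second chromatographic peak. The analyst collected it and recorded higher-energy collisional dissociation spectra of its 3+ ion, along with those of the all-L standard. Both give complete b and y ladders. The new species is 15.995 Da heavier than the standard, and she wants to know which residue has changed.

Each fragment's mass is the sum of its parts. A D-residue adds nothing, so it must be located through intensity gains in doubly charged y ions, which can appear from 4+ yet be absent from a well-fragmented 3+. Here, however, the peptide has gained an oxygen, and every fragment retaining it shifts by 15.995/z, whatever the precursor charge. The 3+ spectra therefore suffice. Find the smallest shifted y ion, y(n). Since y(n − 1) is unshifted, the oxygen sits on residue 31 − n + 1. Confirm this with the b ladder.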